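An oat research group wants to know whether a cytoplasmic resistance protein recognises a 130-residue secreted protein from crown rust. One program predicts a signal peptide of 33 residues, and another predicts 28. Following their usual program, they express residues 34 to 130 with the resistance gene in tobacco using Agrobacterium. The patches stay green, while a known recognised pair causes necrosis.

**1. Why is it too early to call the protein unrecognised?**

Only one boundary was tried, and it is doubtful twice over: the programs disagree, and it lies past about residue 30. Losing a handful of residues from the true mature protein can turn strong necrosis into no response.

**2. Which constructs belong in the next experiment?**

The group should clone the entire spliced coding sequence and compare proteins starting at residues 1, 21, 26, 29 and 34. Removing k residues means adding a start codon ahead of nucleotide 3k + 1, here 61, 76, 85 or 100, and retaining the native stop. Both intact and shortened forms are needed because a retained signal peptide can also hide recognition. Too few cases are known to say which failure is commoner.

**3. How should the leaves be judged?**

With one vector throughout and the control pair alongside, each form is scored with and without the resistance gene. Repeatable necrosis that needs that gene supports recognition, however many other forms fail. It does not locate the natural cleavage site.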